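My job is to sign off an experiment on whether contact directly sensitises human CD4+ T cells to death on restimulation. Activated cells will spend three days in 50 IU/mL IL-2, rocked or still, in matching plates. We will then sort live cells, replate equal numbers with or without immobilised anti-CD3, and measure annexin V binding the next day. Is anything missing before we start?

Carrying over cells killed by the rocker is the first objection anyone would make, but the live sort removes them.

Being equally alive doesn't make two populations equally responsive, though. We are conditioning them differently for days and then giving them the same challenge. Whenever the conditioning alters the starting state, the response carries that alteration along with whatever we meant to test.

We mean to test contact, but susceptibility to this kind of death also depends on activation history and IL-2 signalling. CD25 is part of the high-affinity IL-2 receptor. If rocked cells reach the challenge with less of it, they might die less, and I might claim that neighbours deliver a specific sensitising signal when the cells were simply less activated.

Gentle agitation can bring down both CD25 and ICAM-1 on already activated CD4+ cells, and added IL-2 doesn't necessarily prevent it. Clusters may supply something the medium can't, but that remains a guess. With slender evidence and mixed results elsewhere, I need our own measurement.

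Before signing, I'll add staining for both markers at the split, at 48 hours and just before restimulation. I want intensity across all live singlets, since percent positive can miss dimming, and I want confirmation that rocking reduced clusters. I'll work out log2(rocked/static) for each donor, anticipating negative numbers. If I get them, any survival difference goes down as a combined effect of agitation, contact and activation, and we follow up by blocking LFA-1 during static preculture.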